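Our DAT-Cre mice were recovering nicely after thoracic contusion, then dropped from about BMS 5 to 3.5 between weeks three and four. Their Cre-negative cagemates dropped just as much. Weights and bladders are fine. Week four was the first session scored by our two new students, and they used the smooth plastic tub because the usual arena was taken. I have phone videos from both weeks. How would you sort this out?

My best bet is that the measurement changed and the mice are fine. A matching drop in both genotypes, with normal weights and bladders, points to the new scorers, the tub or both. Smooth plastic can make weak mice slip and splay, while beginners often miss the weight-supported plantar steps that separate a 3 from a 4 or 5.

Have someone code and shuffle the videos from both weeks, then ask an experienced rater and both students to score them independently. If the experienced rater gives week four about 5, it was the scoring. If the stepping really looks worse, suspect the surface. The tub will give away the week, and phone footage can miss fine detail, so confirm by running the mice in both arenas within the next day or two, for four minutes each, in counterbalanced order with a rest between.

If they also score poorly in the usual arena with your usual raters, check for urinary infection, skin sores, spasms and changes in housing or testing time, and involve the vet.

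Otherwise, keep the original scores on file, record the deviation, and apply one rule to every mouse: use video scores if only the raters were at fault, or exclude the session if the tub mattered. Pair each student with an experienced rater until they agree within a point.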